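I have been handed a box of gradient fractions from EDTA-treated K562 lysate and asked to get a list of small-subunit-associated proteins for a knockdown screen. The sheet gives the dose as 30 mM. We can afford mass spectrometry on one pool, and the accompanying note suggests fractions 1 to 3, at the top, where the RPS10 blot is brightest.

My whole target list depends on whether those tubes contain small subunits, and I doubt they do. That much EDTA seems to dislodge virtually all RPS10, leaving it among the soluble proteins. I could end up screening ordinary cytosol.

Before pooling, I'll extract RNA from an aliquot of each fraction and choose those rich in intact 18S with little 28S. I won't define the large-subunit boundary by RPLP0, since that partly detaches too. I'll also warn that real binders may have come off, so absence from my list excludes nothing.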